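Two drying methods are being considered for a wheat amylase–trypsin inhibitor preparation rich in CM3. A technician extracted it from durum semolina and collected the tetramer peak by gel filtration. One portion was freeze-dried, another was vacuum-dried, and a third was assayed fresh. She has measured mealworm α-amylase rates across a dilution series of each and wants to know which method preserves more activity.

Inhibition data can reveal a loss only if the starting material inhibits the chosen enzyme. That condition can fail for recombinant CM3, which may inhibit neither amylase nor trypsin and, when made in human cells, is better tested against α-glucosidase. Here the material is the native tetramer from semolina, an established inhibitor of mealworm amylase. The technician can analyze her rates as usual.

After subtracting no-enzyme blanks, she should convert each rate to I = 1 − (sample rate / matched buffer rate). Plotting I against protein concentration gives the IC50, the dose that halves the rate.

If drying leaves a fraction a of the preparation active, each microgram does the work of a micrograms of fresh material. Hence IC50(dried) = IC50(fresh) / a, and the percentage preserved is 100 × IC50(fresh) / IC50(dried). Should a curve stop short of half inhibition, she can use 100 × I(dried) / I(fresh) at a shared dose in the nearly proportional region. The better method is the one with the higher percentage, provided the gap exceeds the variation between replicates.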